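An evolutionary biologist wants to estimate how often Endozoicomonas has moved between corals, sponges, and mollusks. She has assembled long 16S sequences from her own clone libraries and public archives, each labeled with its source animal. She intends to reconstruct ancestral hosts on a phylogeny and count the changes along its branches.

Consider a symbiont carrying two divergent 16S copies, A and B. Each clone samples one. If these types recur across strains, sequences can group by type, and the same symbiont history appears twice. One host switch may then be counted twice, while uneven sampling may hide others.

It follows that comparable tips must share a type. Identify diagnostic blocks among copies within complete genomes, confirm that they recur across strains, and classify both archived and new sequences. Exclude ambiguous ones and realign each type separately. Since perhaps a third will lie outside the dominant type, check which hosts lose representation.

Switch counts also depend on branching order. A fully resolved unrooted tree with n tips has n − 3 internal splits. If d splits occur in only one of two trees, their relative disagreement is therefore d/[2(n − 3)]. This can remain near two-thirds after filtering. Consequently, infer likelihood, parsimony, and Bayesian trees and accept only host clades common to all. If the connections among those clades collapse, the data may not support a single switch count.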